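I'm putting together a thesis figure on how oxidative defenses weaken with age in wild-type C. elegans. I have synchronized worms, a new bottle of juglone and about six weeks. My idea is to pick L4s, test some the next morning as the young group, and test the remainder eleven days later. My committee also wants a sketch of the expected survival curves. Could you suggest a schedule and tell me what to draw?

Draw day 3 surviving longest, day 12 next and day 1 shortest, leaving the time axis schematic. Resistance can build before it fades, so your two ages could hide the decline entirely. That ordering rests on limited evidence and labs disagree, so pilot it first.

Most importantly, stagger cohorts to reach days 1, 3, 5, 8 and 12 together, and use the best-surviving age as your reference. Log hours since the last molt, because even day 2 can outperform day 1.

Use one fresh batch of 240 µM plates per run, score hourly, and complete at least three biological replicates of twenty worms per age. Prevent internal hatching with 25 µM FUdR from adulthood.

Alongside, run 2–4 mM paraquat, scored daily, and 37°C heat, which requires no uptake. Repeat the early juglone and heat comparisons without FUdR. A reversal seen only on juglone should be reported as specific to that assay.

Don't assume that young worms simply swallow more. That is untested, and resistance to severe peroxide can climb until around day 10 even when feeding is impaired.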